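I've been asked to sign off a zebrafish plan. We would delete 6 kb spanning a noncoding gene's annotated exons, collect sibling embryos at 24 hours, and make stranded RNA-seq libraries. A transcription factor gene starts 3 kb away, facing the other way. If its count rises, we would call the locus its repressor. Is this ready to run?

The claim rests on one alteration doing only what we intend. But functions often share parts, and whichever we had in mind gets credit for everything lost. Mutations that stop HIV integrase gripping RNA also stop it gripping a host protein, so their effects can't be assigned to RNA alone.

What else uses our 6 kb? Transcripts on either strand may end there. In mouse, an unannotated RNA whose promoter survives a deletion can lose its ending and run into even a divergent neighbour. In fish I can only suspect this, but those extra reads would look just like relief from repression.

So counts aren't enough. I'll add plots of uniquely mapped coverage, each strand separately, through both flanking genes in wild type and mutant. I'll flag transcripts that keep a start but lose an end, see whether they fade before the neighbour, and confirm any that don't by strand-specific RT-PCR. If one reaches it, we report an effect of this allele and leave repression unresolved.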